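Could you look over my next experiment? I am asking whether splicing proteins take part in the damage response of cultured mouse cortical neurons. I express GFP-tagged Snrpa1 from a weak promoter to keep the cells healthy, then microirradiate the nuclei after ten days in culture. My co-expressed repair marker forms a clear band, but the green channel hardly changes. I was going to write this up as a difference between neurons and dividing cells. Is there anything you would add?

A visible band requires spare protein, and your weakly expressed Snrpa1 may be almost entirely engaged in splicing. Before crediting cell type, try expressing two to four times more. Also give your original cultures an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A, checking neuronal health. Blocking transcription or splicing can release Snrpa1 and uncover a band. Bands under all three interventions would suggest limited supply, without proving normal recruitment. I am extrapolating from U2OS cells, so confirm that both drugs accelerate photobleaching recovery in undamaged neurons.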